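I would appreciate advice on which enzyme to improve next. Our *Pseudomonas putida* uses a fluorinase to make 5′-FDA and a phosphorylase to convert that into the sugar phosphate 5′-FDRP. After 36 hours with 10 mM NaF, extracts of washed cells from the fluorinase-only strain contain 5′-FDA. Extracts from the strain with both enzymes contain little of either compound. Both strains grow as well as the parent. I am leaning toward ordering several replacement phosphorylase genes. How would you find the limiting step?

Hold the order and run the culture supernatant. Your phosphorylase may already be working, with its product going down the sink when you harvest.

In this host, expect most 5′-FDRP to be in the medium after prolonged fluoride feeding. Its charge is no guarantee of retention, because fluoride can compromise membranes while growth looks normal. An exporter might contribute too, and the route is unresolved.

1. Grow both strains and the parent in triplicate. Take samples just before fluoride and around 2, 24 and 48 hours afterward. Retain the medium, the wash and the cells every time.

2. Assay both compounds in all three fractions, with calibration in spent medium extending well below one micromolar. Finding 5′-FDA in cells tells you nothing about where 5′-FDRP sits.

3. Add known amounts of each compound to duplicate fractions before processing. Recovery is the measured increase divided by the amount added. This also tests whether your extraction destroys the product.

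4. For each compound, multiply concentration by fraction volume and divide by recovery. Put the amounts on the same culture-volume basis, add them, and divide by dry weight. The medium amount over the summed amount gives the share outside. For an unquantifiable pellet, enter the quantification limit and treat that share as a minimum.

5. Check membranes after a day with propidium iodide, normalized to density. Give the producer and parent NaF, matched NaCl or no extra salt. A rise only with NaF in both strains implicates fluoride rather than salt or your pathway.

Then decide from the totals. If 5′-FDRP accumulates while 5′-FDA stays low, the phosphorylase is keeping up, so look at the fluorinase and its substrate supply. If 5′-FDA accumulates with little product, new phosphorylases are justified. If both remain scarce everywhere, check fluorinase expression and product breakdown.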